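In RB1-null human retinal organoids, proliferating cone precursors express the ganglion marker SNCG and the horizontal marker PROX1. The usual way to count dividing neurons, pairing one lineage marker with Ki67, therefore scores these tumor-like cells as neurons. SNCG+Ki67+ and PROX1+Ki67+ cells increase while single-cell RNA sequencing shows smaller ganglion and horizontal fractions, so staining alone could lead you to report a neuronal expansion it cannot demonstrate.

Expect this co-expression in both embryonic stem cell-derived and patient-derived RB1-null organoids. A second neuronal marker is an uncertain safeguard, since the cone precursors can also transcribe GAP43 or ELAVL3. Position is only a warning sign: SNCG+ cells lie mostly basally in controls, whereas in embryonic stem cell-derived mutants they concentrate apically but occur throughout.

How much of the staining excess comes from cones is not established. Cycling SNCG+ cells and VSX2+ progenitors increase before cycling cones do, so progenitors or immature neurons may contribute. The smaller sequenced fractions likely reflect blocked differentiation, though earlier cell death or dilution by expanding cells could also explain them.

The cycling SNCG+ and PROX1+ excess does not occur in heterozygous organoids. Ordinary AP2α staining detects the amacrine decrease in RB1-null organoids, and Ki67 with a nuclear stain suffices for overall proliferation. Cycling cone precursors in patient retinoblastomas transcribe GAP43 or ONECUT1, so include a cone marker there too. For mouse tumors or other organoid protocols, co-stain a few mutant and age-matched control sections first. If overlap is rare, keep your usual panel, but check cycling cells for VSX2 before calling them neurons.

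If you have single-cell data, remove doublets, annotate clusters from many genes, and look for your staining markers in the proliferating cone cluster.

For staining, RXRγ is one way to reveal the co-expressing cells. Using it to correct counts is not validated, so check that it labels your tumor-like cells and spares control ganglion and horizontal cells, and try CRX or OTX2 otherwise. Then start by counting lineage-positive, cone-negative cells in z-stacks as candidate neurons, using a further panel to flag cycling VSX2+ candidates as likely progenitors. Report double-positive cells as a fraction of all lineage-positive cells, Ki67 within each class, and numbers per organoid, because tumor growth dilutes percentages.

Adjacent sections cannot settle an individual cell's identity. Put a nuclear stain, Ki67, SNCG or PROX1, and a cone marker on every counting section, read them in the same cell, and tally cone-positive cells separately.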